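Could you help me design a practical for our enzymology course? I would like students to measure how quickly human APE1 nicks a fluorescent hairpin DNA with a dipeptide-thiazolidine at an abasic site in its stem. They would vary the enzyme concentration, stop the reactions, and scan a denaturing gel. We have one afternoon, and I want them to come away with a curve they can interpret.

Build the afternoon around two buffers. In an ordinary duplex, APE1 leaves this adduct nearly untouched at 10 mM MgCl2 and pH 7.5, however generously you add it, but nicks it slowly at 0.1 mM MgCl2 and pH 6.8. Magnesium accounts for most of the difference. Your hairpin may well follow suit, so pilot it first.

Anneal without heating, allow for EDTA in the stocks, and incubate at 30°C. With 6 nM DNA in low magnesium, look for saturation near 10–20 nM APE1. Students may ask whether the slow cutting reflects poor binding or a sluggish step afterwards; the second is the better bet, given that more enzyme stops helping. Have them hold the enzyme at that level and sample over 5–40 minutes.

They should quantify intact adduct, beside abasic, undamaged, no-enzyme and APE1 plus 10 mM EDTA controls. Abasic contamination mimics incision with a 5′ dye, so also use a 3′ dye and seek a peptide-bearing fragment lagging behind the abasic product.

If your pilot shows that fragment, use the low-magnesium time course as the class exercise.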